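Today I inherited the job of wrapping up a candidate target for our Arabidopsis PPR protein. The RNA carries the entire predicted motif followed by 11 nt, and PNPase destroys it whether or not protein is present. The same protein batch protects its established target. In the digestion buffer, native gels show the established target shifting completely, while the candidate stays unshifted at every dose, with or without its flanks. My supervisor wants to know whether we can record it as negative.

My first question is whether the digest could have hidden real binding. That can happen when a protein occupies a short site but PNPase gets started on the 3′ tail and carries on through it. If this candidate had shifted, I would retest with 0–1 nt after the motif and look for full-length survival.

But it does not shift, even without flanks, in a buffer where the protein binds its known target. There is no sign of a complex for PNPase to dislodge. The ordinary negative reading fits, and I can finish in the usual way.

1. I will match the oligo records to the native motif, to exclude an ordering mistake.
2. I will inspect the untreated and protein-only lanes. Both should contain intact RNA, showing that neither poor starting material nor contaminating nucleases explain the loss.
3. I will divide the surviving signal in each digest by the protein-only signal, looking at both full-length and shorter species. The candidate should fare no better with our protein than with BSA.
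4. I will verify that the established target is degraded with BSA, so that its survival really reflects active protein.
5. I will look over the original native gels for smearing or loss of free RNA, and note the highest concentration tested. Evidence about PNPase passing through bound proteins is sparse and inconsistent between labs, so this independent check on binding deserves my own eyes.
6. I will file the digests and shifts together, with the buffer, doses and protein batch.

If those records are in order, I will tell my supervisor that the candidate shows no detectable binding or protection under these conditions. That does not exclude an interaction requiring partners in the plant, but it is enough to move on without redesigning the substrate.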